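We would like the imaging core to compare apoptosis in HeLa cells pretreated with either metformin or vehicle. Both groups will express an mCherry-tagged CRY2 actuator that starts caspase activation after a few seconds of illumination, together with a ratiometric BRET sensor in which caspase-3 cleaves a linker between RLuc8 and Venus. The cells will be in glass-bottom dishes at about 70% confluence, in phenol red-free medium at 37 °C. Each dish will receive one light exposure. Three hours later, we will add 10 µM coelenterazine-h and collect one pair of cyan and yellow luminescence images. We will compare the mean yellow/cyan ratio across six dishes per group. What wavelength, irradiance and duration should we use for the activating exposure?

I start from CRY2's flavin, which absorbs well around 450 to 480 nm, so a brief blue pulse is the natural choice. A trial exposure of 10 mW/cm² for five seconds delivers 10 × 5 = 50 mJ/cm².

Could that distort the sensor? Venus absorbs some blue light, and bleaching it would lower yellow/cyan just as cleavage does. However, appreciable bleaching generally takes far larger doses. Phototoxicity should likewise be slight, and coelenterazine-h cannot be damaged because it is added three hours later.

Could RLuc8's own blue emission activate CRY2? Possibly, but it begins only at the endpoint, leaving little time for new cleavage before a single image pair. I also see little reason to worry about mCherry, which is on a separate protein and receives no excitation during luminescence imaging. Metformin does not absorb blue light, and any ATP depletion will not directly affect RLuc8, which needs no ATP.

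That leaves the biological dose. CRY2 relaxes within minutes, which might argue for repeated pulses, but this actuator is stated to start caspase activation after seconds of light. Conversely, if nearly all the sensor were cleaved by three hours, a metformin effect could be hidden. That depends on expression, so I cannot exclude it from the information given.

I would use a 470 nm LED at 10 mW/cm², measured at the cell plane, for five seconds, illuminating each dish uniformly. I expect a clear fall in yellow/cyan, and I am confident about the wavelength but only moderately sure of the dose. My two precautions are to handle the cells under dim red light, and to run one vehicle-only pilot at zero, one, five and twenty seconds, changing the duration for both groups only if five seconds leaves the ratio near its uncleaved or fully cleaved limit.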